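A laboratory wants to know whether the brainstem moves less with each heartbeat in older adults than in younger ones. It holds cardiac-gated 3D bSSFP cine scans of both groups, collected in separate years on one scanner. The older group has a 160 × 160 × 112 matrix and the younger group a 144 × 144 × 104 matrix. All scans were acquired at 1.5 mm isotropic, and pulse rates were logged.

Displacement can be recovered from such images by phase-based optical flow. Because it infers movement from changing brightness, voxels larger than about 1.8 mm can exaggerate the result and create a false group difference. Here both groups were acquired at 1.5 mm, so the ordinary comparison is appropriate.

Pad the images to one matrix, which gives everyone the same filters while preserving voxel spacing. Decompose each frame with a six-orientation complex steerable pyramid to obtain amplitude A and phase φ. Repeat the cardiac cycle five times and keep harmonics one to four of the phase change Δφ. Then find the displacement u that minimizes Σ W·A²(∇φ·u − Δφ)², summing over orientations, the two finest levels, and a Gaussian window W. Begin with σ = 6 mm, here four voxels, and use the same final settings throughout.

Exclude structures moving more than 1.5 voxels, and multiply u by the 1.5 mm spacing. After the routine checks of heart rate and global flicker, compare apparent brainstem displacement between the age groups directly.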